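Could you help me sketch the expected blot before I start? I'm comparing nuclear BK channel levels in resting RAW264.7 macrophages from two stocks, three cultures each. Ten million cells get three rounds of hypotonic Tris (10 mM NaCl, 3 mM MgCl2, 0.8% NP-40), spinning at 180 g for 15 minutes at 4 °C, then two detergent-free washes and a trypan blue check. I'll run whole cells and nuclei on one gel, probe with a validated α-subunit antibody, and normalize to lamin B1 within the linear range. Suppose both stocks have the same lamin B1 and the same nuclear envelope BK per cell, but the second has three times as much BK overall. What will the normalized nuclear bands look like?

My first worry is that the second stock's extra BK could follow the nuclei into the pellet. If the envelope held, say, 10 of 100 units in the first stock, the non-nuclear pools would be 90 and 290. Carrying over 5% would then give about 14.5 versus 24.5, a false 1.7-fold difference, whereas 0.1% would be invisible.

So does the detergent run out? Ten million cells contain very roughly 0.2 to 0.5 mg of lipid. Assuming a millilitre per round, I have 8 mg of NP-40, far above its critical micelle concentration and supplied three times. That should dissolve plasma membrane and ER thoroughly, and tripling one scarce protein won't strain it. Nuclei sediment at 180 g while micelles and small vesicles stay up, and even leaving a tenth of the liquid at each of five spins dilutes soluble material about 100,000-fold. Intact cells are unlikely to survive this. Some cytoskeleton-bound BK could persist, but it would need to rival the retained nuclear pool to matter.

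That same detergent excess raises my second concern, because the envelope is also a membrane. I expect much of its freely extractable BK to go, leaving mainly channel anchored to the lamina or other insoluble structures. Lamin B1 stays behind and trypan blue stains stripped nuclei perfectly well, so neither reveals the loss. It could be substantial, but it should be proportionally similar in both stocks, weakening the bands without changing their ratio.

I would therefore sketch whole-cell BK at about 1:3, even lamin B1 bands, and normalized nuclear BK at about 1:1, probably faint and understating the true envelope content. I would add calnexin and Na/K-ATPase to check carryover. If the nuclear bands are too weak to quantify, I would switch to detergent-free isolation before concluding that BK is absent.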